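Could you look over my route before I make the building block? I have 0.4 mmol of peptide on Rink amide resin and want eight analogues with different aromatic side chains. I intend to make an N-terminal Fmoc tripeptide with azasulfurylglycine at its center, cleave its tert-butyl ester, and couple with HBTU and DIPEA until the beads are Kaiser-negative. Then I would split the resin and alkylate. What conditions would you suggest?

Change the building block first. Yours has hydrogen on the sulfonyl-bound hydrazide nitrogen, so activation may break it and put mostly the first residue alone on your beads. They would still be Kaiser-negative.

Use Alloc at the N-terminus and save Fmoc for that troublesome nitrogen. Stir the ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4) in aqueous dioxane, for an hour at 0 °C and then 18 hours at room temperature. Allow for losing about a third by the end of chromatography.

Free the acid with 1:1 TFA/dichloromethane for 90 minutes, then give the resin 18 hours with acid, DIC and HOBt (1.25 equivalents apiece) in DMF. Cap with acetic anhydride, and only then apply 20% piperidine/DMF twice for half an hour. Now split the batch and alkylate for 18 hours in DMF with 3 equivalents each of arylmethyl bromide and 40% aqueous tetraethylammonium hydroxide.

The precedent is just one peptide family, so verify the full mass by LC-MS before splitting and again after adding side chains.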